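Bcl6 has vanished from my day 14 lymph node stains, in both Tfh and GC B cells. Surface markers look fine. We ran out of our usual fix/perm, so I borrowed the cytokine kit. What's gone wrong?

The borrowed kit is almost certainly the cause. Cytokine kits use formaldehyde and a mild saponin permeabilization, which gives poor access to nuclear proteins such as Bcl6. Losing it from both Tfh and GC B cells while surface markers survive fits that well.

Go back to a transcription factor kit, such as the eBioscience Foxp3 set. Surface stain first, fix for 30 to 60 minutes, wash twice in the matching perm buffer, then stain Bcl6 in that buffer for about an hour at room temperature, or overnight at 4°C if it is dim.

To confirm, split one fresh sample between the two kits and compare Bcl6 in GC B cells against naive B cells. Add Foxp3 as a nuclear control if you have it. If Foxp3 works with the proper kit but Bcl6 doesn't, try another antibody vial and check that detector with stained capture beads.

You can try refixing leftover cells in the right buffer, but rescue is unreliable and I wouldn't compare their MFIs with earlier runs. The experiment can still give you frequencies, using CXCR5 and PD-1 for Tfh and Fas with GL7 or low CD38 for GC B cells, if those were in your panel. If more mice are due before the kit arrives, ask a lab that stains Tregs.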